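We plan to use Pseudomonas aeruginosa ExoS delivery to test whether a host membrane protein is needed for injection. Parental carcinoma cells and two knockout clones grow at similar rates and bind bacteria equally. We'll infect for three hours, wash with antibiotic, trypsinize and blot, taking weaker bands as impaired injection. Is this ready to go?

Most people would worry that the knockouts capture fewer bacteria, but your equal binding answers that. My concern is that you'll attribute a fall in a total to just one of its ingredients, when losing any ingredient would lower it. In gel shift assays, a compound can seem to release DNA from a specific protein complex when it really prevents precipitation.

Your total includes effector from internalized bacteria, which trypsin can't reach. If the knockout reduces engulfment, its band could weaken with surface injection unchanged, and you would give the gene the wrong job.

So add an uptake measurement first. Lines that bind equally can internalize severalfold different numbers of this mostly extracellular bacterium, and protected ExoS can follow those numbers. The evidence is correlative, and your clones need their own check. On matched slides, label external bacteria, then fix, permeabilize and label all bacteria in a different colour. Count the two populations in about 150 cells per line, since plating would lump them together. Weaker bands with unchanged uptake would support an injection defect. If both fall together, leave that claim unresolved.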